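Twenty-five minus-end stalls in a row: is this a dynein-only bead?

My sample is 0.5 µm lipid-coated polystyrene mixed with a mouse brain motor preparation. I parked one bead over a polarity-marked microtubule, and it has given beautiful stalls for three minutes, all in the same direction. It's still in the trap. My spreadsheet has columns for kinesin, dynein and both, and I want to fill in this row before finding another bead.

You can't tell yet. Those stalls amount to one trial of the small patch facing the microtubule, and kinesin could be elsewhere on the bead.

Move it up off the filament and glass, turn the trap off briefly so it tumbles within sight, then recapture it and test on the same filament. Clear plus-end stalls make it "both." If it keeps going minus-ward, repeat. Getting the risk of a miss below 5% takes six independent, active placements when your beads initially split evenly between directions, or fourteen when they split four to one.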